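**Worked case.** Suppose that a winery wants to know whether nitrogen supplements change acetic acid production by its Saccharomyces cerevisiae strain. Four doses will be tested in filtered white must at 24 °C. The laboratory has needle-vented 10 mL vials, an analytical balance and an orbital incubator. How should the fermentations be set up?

Each culture will be a little liquid beneath a vented headspace. Moving such a culture alters its gas supply as well as mixing it, and need not do so equally in every vessel. Here the yeast would probably receive extra oxygen, so the apparent response to nitrogen could be blurred or shifted by aeration.

The direction has to be learned from experience. Shaking 5 mL tends to lower acetic acid, whereas shaking 3 mL can push both it and acetaldehyde far above wine levels, despite normal-looking mean CO2 curves. Either can worsen replicate agreement.

Use 5 mL per vial and leave it static, the most repeatable setup tested. Because laboratories report mixed results, first compare static and shaken vials using about four strains and six replicates. Keep the condition with the lowest coefficients of variation, checking that acetic acid lies near 0.2–0.6 g/L.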